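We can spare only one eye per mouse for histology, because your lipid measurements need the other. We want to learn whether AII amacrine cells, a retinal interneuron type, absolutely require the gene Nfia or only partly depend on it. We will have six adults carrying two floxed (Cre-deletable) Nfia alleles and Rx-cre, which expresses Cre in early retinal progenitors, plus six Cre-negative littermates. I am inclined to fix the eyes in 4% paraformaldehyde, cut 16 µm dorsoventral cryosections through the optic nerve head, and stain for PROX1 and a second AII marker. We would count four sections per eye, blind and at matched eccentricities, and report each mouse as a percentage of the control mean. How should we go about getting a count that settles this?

The difference between absolute and partial dependence rests on whatever AII cells remain. If a mutant scores 15% of control, I need to know whether those cells developed without Nfia or simply never lost it.

Rx-cre must delete both alleles while progenitors are dividing, and its recombination can be incomplete. A progenitor that escapes keeps multiplying, leaving a column or patch of retina with working Nfia. An absolute requirement with 15% escape could therefore give the same count as complete deletion with 15% of AII cells managing anyway. More mice would not separate these. Four 16 µm sections also sample only about 2% of a retina roughly 4 mm across, so they could hit or miss patches by chance, and averaging would erase the pattern. Mature AII cells normally express NFIA, however, so the survivors can be checked directly.

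Could cells instead persist while losing a marker? That is possible after deleting a transcription factor, but two markers make it less troubling, since losing either leaves singly labelled cells. The second also helps exclude other PROX1-positive neurons.

The tissue may shrink as well, through development or fixation, changing cell density. That could shift a percentage modestly, but it cannot turn some cells into none, and matched eccentricities handle the normal density gradient. Escape from deletion is the one risk that I think could readily reverse the conclusion.

I would use each histology eye as a flat mount, counting both AII markers blind at matched eccentricities, with two precautions. Add an NFIA antibody, confirming that it labels control AII cells throughout the tissue, and scan the entire retina so that NFIA-positive and NFIA-negative territories are counted separately in each mouse. If every remaining AII cell retains NFIA and deleted territory is otherwise empty of them, that strongly supports an absolute requirement. If NFIA-negative AII cells consistently persist well inside deleted territory, at reduced density, the dependence is partial.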